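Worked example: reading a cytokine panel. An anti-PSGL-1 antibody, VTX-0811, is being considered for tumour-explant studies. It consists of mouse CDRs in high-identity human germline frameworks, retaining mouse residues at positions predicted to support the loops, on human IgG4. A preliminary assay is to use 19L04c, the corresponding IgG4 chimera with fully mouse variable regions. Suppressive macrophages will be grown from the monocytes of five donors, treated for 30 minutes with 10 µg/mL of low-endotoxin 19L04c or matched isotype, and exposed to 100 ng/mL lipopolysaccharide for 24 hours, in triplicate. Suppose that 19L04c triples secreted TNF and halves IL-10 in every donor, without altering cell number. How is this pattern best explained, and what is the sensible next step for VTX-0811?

I'll follow the cytokines from cell to number. Lipopolysaccharide triggers their production, they are secreted, some are consumed or degraded, and the remainder is measured at 24 hours. Cell number is unchanged, and general losses during collection would push both readings the same way, so neither explains TNF tripling while IL-10 halves. Since IL-10 restrains TNF, the two changes may be linked, but that would still be a real shift in the macrophage response.

Next I follow the antibody, which can reach Fc receptors as well as PSGL-1 and could bring endotoxin with it. Trace endotoxin is negligible beside 100 ng/mL of added lipopolysaccharide, and the matched IgG4 controls for ordinary Fc occupancy. Fc engagement might assist once the antibody is bound to PSGL-1, but the effect would still depend on the target.

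Finally, I ask what is left behind in moving to VTX-0811. The CDRs and IgG4 class carry over, while most mouse framework residues do not. That could distort the loops and weaken binding. However, closely matched frameworks with retained supporting residues usually preserve the epitope and keep affinity within a few-fold. At 10 µg/mL, roughly 67 nM, an antibody with an assumed affinity near 1 nM could weaken tenfold and still occupy almost 90% of its target. A loss large enough to abolish the effect is possible but unlikely.

I read the pattern as PSGL-1 engagement shifting suppressive macrophages towards a more inflammatory response to lipopolysaccharide, and the chimera is a reasonable guide to the humanized antibody. The sensible next step is to advance VTX-0811, confirming binding and the TNF and IL-10 shift in a short titration beside 19L04c and isotype. I expect similar activity, and would use that titration to choose a saturating dose for the tumour explants.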